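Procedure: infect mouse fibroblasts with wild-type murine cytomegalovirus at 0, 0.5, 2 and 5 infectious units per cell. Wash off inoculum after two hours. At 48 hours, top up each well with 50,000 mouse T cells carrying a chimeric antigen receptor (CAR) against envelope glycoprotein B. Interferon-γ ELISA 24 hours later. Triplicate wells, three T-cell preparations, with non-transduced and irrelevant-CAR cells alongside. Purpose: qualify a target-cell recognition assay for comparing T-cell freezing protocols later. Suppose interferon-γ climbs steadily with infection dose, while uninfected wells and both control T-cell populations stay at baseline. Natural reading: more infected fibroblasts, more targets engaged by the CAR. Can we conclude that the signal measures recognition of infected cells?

For that reading to hold, the interferon-γ must depend on the CAR binding glycoprotein B, and the glycoprotein B it binds must be on infected cells.

Your controls deal well with the first requirement. If cytokines from infected fibroblasts or recognition through native T-cell receptors were sufficient, the control T cells would respond too. Tonic CAR signalling or recognition of a normal fibroblast protein would show up in uninfected wells.

That leaves the location of the antigen. Washing at two hours removes most of the inoculum, but the virus completes a replication cycle well within 48 hours. Because you then top up the wells, the T cells enter medium containing accumulated progeny virions and membrane debris, which carry glycoprotein B. A CAR needs no antigen presentation, so particles bearing many copies could cluster it, either in suspension or stuck to cells or plastic. That response would rise with infection dose, be absent from uninfected wells and require the specific CAR, exactly matching your pattern.

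Could the shape of the curve separate the two explanations? Your doses should nominally infect about 39%, 86% and 99% of cells, so a substantial rise between the top two would be hard to attribute to target number alone. It could reflect more antigen per cell or more released virus, so it settles nothing. Changing the medium would help, but virus release would continue throughout the 24-hour coculture. The distinction also matters for your purpose, since freezing could affect responses to particles and to cells differently.

So you could conclude that the response is CAR-specific and infection-dependent, but not yet that it measures recognition of infected cells. Before qualifying the assay, add one medium-transfer comparison. At each dose, collect medium from parallel wells without T cells at 72 hours, to cover the whole release period. Remove cells with a gentle spin that retains virions, and UV-inactivate it so that it cannot create new infected targets. Add it to CAR T cells on uninfected fibroblasts, matching the assay's final concentration. If this gives little interferon-γ compared with infected wells, your reading is supported. If it reproduces much of the signal, the assay cannot be treated as specific for infected cells.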